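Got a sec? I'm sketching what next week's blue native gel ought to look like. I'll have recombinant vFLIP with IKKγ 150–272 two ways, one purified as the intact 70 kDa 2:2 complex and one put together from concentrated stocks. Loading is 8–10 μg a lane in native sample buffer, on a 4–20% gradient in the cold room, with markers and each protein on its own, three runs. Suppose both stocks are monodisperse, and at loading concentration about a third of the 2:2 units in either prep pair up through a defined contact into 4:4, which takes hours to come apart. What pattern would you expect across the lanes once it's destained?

I'd start with whether the 4:4 survives the run. A rapidly exchanging species would smear or merge with the 2:2, but this one takes hours to come apart, and the cold should slow that further. The run takes a couple of hours or so, and the species separate early, so I'd expect two bands with perhaps a faint trail between them. Coomassie can loosen some contacts, but nothing here suggests that such a long-lived one is unusually vulnerable.

Next I wonder whether mixing concentrated stocks could give aggregates that pass for a higher-order complex. To rival the real upper band, about 3 μg would have to aggregate into one discrete size. The stocks are monodisperse, 8–10 μg is an ordinary load, and nonspecific aggregation usually gives a smear, a ladder or material in the well. I don't expect it to shape this pattern, and the single-protein lanes and purified complex provide the right comparisons.

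I'd be looser about positions, because IKKγ 150–272 is an elongated coiled coil and the markers are mostly globular. Shape and dye binding could make the complexes read heavier than they are, but shouldn't reverse their order or stop this gradient resolving a twofold difference in mass.

So I'd sketch both complex lanes alike, with a main 2:2 band at nominally 70 kDa and a distinct, slower 4:4 band at nominally 140 kDa, both possibly running high against the markers. Stain roughly follows mass, so the lower band should be about twice as intense, with roughly 6 μg against 3 μg. In the single-protein lanes I'd draw one main band each, with vFLIP low down (about 21 kDa if monomeric) and IKKγ probably above where its roughly 29 kDa dimer mass would suggest. The reconstituted lane should show appreciable free protein only if one partner was added in excess.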